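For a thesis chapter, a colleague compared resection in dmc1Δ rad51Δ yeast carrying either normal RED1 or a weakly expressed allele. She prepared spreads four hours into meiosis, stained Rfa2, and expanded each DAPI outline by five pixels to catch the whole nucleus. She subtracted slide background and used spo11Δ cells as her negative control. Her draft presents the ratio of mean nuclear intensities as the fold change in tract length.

Review: The ratio probably overstates the change. Expanded outlines take in large RPA clumps lying off the chromatin, which are more prevalent when Red1 is scarce and arise even without resection. Background subtraction leaves them behind, and spo11Δ could miss any that require breaks.

She should repeat the staining with rad50S versions of both genotypes, selecting Zip1-positive nuclei before spindle separation. Those controls should fix the size and low-DAPI criteria for blind clump scoring in at least 100 nuclei per strain. Clump frequency and share of background-subtracted intensity belong in their own panel.

Keeping all nuclei, she should then sum signal outside clumps on undilated, unfilled chromatin and deduct retained area times background per pixel. Because this adjustment is unproven, rad50S must approach baseline and the difference must withstand other reasonable criteria.

The tract-length claim needs a hotspot Southern blot, with bands above the parental fragment expressed as a lane fraction minus time zero, and a separate break measurement. Agreement in direction would not rescue her original ratio.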